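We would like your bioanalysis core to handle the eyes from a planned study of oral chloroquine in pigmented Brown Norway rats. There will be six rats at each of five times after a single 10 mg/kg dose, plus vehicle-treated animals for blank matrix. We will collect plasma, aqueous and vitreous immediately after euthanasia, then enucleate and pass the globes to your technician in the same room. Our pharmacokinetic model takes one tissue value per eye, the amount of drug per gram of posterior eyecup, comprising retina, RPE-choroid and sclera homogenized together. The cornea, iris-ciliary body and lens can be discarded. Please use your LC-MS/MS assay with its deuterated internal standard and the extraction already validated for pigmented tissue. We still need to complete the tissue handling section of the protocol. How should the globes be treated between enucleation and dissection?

The usual worry with an enucleated eye is that drug keeps moving after death, which is why protocols often call for snap freezing. So I am asking myself which movements could change your one number. Chloroquine should be heavily concentrated in the melanin of the RPE and choroid, and some could shift between those layers and the retina or sclera. But all of them go into the same homogenate, so that exchange leaves the amount per gram unchanged.

Movement into or out of the eyecup would matter more. The aqueous and vitreous will already have been collected, leaving little fluid for drug to escape into, and melanin binding and lysosomal trapping should hold most of it in place. The iris and ciliary body will also be rich in drug, but the same binding makes appreciable diffusion from them unlikely over a short wait. Chloroquine is stable enough that I don't expect degradation in cold tissue, and recovery from pigment is covered by our validated extraction.

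That leaves me with little for freezing to protect, and it has a cost. These globes will be punctured and partly collapsed, and any thawing during dissection would release cell contents and could spread drug-laden pigment from the iris and ciliary body into the sample. I would expect a cleaner cut and a more consistent wet weight from fresh tissue. With our technician in the same room, there is no transport delay to bridge either.

I am confident that simple handling is right here. I would write that each globe is placed in a closed, labelled tube on wet ice, without buffer or fixative, and dissected fresh as it arrives, aiming for within about fifteen minutes. The posterior eyecup is then weighed, frozen and stored at minus 80°C until homogenization.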